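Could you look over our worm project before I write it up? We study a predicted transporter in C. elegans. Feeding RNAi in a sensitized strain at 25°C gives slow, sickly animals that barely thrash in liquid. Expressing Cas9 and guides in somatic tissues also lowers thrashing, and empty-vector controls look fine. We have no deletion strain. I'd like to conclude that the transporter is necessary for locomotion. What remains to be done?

You need heritable nulls, because almost any illness slows a worm and your two treatments might each be harmful for unrelated reasons.

First, isolate and sequence two independent deletions that abolish the protein. Next, measure thrashing in trans-heterozygotes at 25°C, matching the strain background. A shared defect supports necessity, especially if a transgene rescues it. If thrashing is normal, give each treatment to nulls and wild types together. Compensation should protect the nulls, while continued slowing exposes that treatment as artifactual. Meanwhile, write that the reagents impair movement and the requirement is unconfirmed.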